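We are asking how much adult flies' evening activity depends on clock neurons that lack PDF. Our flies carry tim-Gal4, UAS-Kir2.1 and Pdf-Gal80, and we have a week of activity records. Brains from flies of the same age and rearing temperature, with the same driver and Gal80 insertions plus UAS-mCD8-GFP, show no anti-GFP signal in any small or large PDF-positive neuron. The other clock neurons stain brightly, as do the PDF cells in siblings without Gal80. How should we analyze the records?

The activity record reflects which neurons make Kir2.1, and that depends on how much Gal4 remains unblocked in each cell. If a marker's promoter supplies too little Gal80 for a particular driver, supposedly spared neurons are partly silenced and contribute to the phenotype. This is the concern with CCAP-Gal80 and MIP-Gal4 in abdominal neuromeres 1–4, where Gal80 from a co-expressed bursicon gene suppresses better.

Unblocked Gal4 would also drive a reporter, so such a shortfall would appear here as GFP in PDF-positive cells. Those cells are GFP-negative with the actual insertions at the relevant age, while the targets remain labeled. Keep Pdf-Gal80 and analyze as usual.

For each fly, average the activity in a fixed window before lights-off across days. Compare the experimental flies with both parental controls, treating each fly as one observation. Include flies without Gal80 to show the effect of silencing the whole pattern. A consistent difference from both parental controls can be attributed to the PDF-negative cells covered by tim-Gal4.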